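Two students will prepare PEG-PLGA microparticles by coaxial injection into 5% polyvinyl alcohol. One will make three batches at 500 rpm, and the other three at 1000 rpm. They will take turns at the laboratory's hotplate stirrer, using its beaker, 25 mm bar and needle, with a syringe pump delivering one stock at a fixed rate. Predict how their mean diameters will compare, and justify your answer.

Model answer. Differences in the students' injection technique are no concern, because a pump does the injecting.

Comparing two separately prepared sets does raise another question, since anything common to one set but absent from the other shifts the comparison without widening either error bar. Different stirrer models can do this, moving diameter by about a third even at equal settings and with consistent replicates, probably by agitating differently.

That confusion requires the machine to change between groups. Here all six batches use the same stirrer, vessel, bar and needle, so there is no difference between instruments to be mistaken for an effect of speed.

The ordinary prediction therefore holds. Faster stirring breaks droplets more finely, and in this range diameter varies roughly as 1/rpm. The students should proceed as planned, compare their batch means, and expect particles about half as wide at 1000 rpm.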